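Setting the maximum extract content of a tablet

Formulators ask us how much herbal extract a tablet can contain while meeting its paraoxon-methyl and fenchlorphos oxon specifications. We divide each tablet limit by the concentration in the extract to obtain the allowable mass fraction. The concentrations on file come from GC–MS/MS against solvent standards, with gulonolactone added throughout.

1. Provisionally halve the fractions calculated for these two oxons only. Both can read about half their true level, possibly because gulonolactone suppresses them in matrix even while helping other pesticides.
2. Compare background-subtracted post-cleanup spikes with solvent standards, with and without gulonolactone, because the evidence is limited and your extract may differ.
3. If responses are low, remeasure by standard addition or without protectant. Confirm 70–120% recovery with an independent pre-extraction spike, since precision cannot reveal bias.
4. Approve the formula only from verified concentrations, because halving is just an estimate.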